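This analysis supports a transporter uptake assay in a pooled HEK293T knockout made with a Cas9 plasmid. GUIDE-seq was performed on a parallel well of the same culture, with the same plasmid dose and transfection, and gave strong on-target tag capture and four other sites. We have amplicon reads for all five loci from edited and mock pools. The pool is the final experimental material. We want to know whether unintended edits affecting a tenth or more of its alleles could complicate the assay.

A hasty report would count every indel read as editing, although PCR and sequencing also generate such reads. We will therefore compare each locus with its mock control.

A GUIDE-seq list can mislead when it comes from a plasmid-transfected line and is used to exclude rare editing in primary cells given ribonucleoprotein. Sites may rank differently there, so predicted candidates must be sequenced as well. Here, discovery used the very cells and delivery under study, and the question concerns frequent edits, which tag capture is well suited to finding. We will proceed with the four nominated sites.

At each locus, we will divide reads with an indel at the expected cut by all quality-filtered reads spanning it, then subtract the mock fraction. Any off-target site at or above 10% will be annotated for its likely effect on gene function. If one could plausibly alter uptake, we will repeat the assay with an independent guide. The report will list frequencies and detection limits, with conclusions applying to this pool.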